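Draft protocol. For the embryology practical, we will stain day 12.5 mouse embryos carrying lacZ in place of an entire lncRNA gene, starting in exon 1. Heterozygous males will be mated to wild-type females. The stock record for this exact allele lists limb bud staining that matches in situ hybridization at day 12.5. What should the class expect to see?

Comments. A whole-gene replacement gives me pause, since it may discard internal signals needed for expression. That is a possible reason why a near-complete Hotair replacement fails to report while one starting in exon 2 succeeds. But such a failure requires the deleted DNA to be necessary for reporting, and your allele already reproduces the RNA pattern at your chosen stage. Expect blue limb buds in the heterozygotes, about half the embryos, and proceed as usual.

1. Collect embryos at day 12.5, saving yolk sacs for genotyping.
2. Fix, wash and stain with X-gal by the line's standard method.
3. Have students score the limb buds and match them to genotypes.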